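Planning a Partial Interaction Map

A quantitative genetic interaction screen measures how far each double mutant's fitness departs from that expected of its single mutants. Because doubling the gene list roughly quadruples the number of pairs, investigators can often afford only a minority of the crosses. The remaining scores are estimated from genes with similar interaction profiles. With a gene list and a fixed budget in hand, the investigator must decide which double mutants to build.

Begin with f, the fraction of pairs you can measure after allowing for failures. At 0.6 or above, scatter measurements randomly. At 0.5 or below, prefer a random reference panel crossed against every gene. Between these approximate limits, the choice is unsettled.

Scattering probably falters because similarity must be judged over shared partners. For N genes, these number about Nf², so halving coverage quarters the overlap. Equalizing measurements per gene does not raise that average. A panel makes the same partners available for every comparison.

Reserve some random nonpanel pairs for validation, then take the largest panel size m for which m(N − m) + m(m − 1)/2 fits the remaining budget. After screening, rank neighbors by Euclidean distance, adjusted for the number of shared partners. Predict pair A–B by linear regression on 35 measured scores: five between A and B's nearest neighbors, five the other way round, and 25 between the two neighborhoods, moving down the rankings past gaps.

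Findings differ among laboratories, so correlate predictions with the reserved scores, which must enter neither distances nor features.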